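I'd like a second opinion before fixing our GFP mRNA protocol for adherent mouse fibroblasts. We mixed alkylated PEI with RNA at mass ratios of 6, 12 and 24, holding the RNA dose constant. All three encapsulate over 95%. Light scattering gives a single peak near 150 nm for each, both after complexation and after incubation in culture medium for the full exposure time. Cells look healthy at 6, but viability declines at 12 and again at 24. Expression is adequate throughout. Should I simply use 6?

Yes, use ratio 6. The lowest ratio becomes a risky choice when there is enough lipid-modified polymer to bind the RNA but too little to keep the complexes dispersed. Micron-sized aggregates can then form and probably sink onto the monolayer, making that condition unusually bright and toxic. Your particles stay near 150 nm at every ratio, including in medium for the whole exposure, so that explanation does not apply. Remixing in acidic buffer would have no aggregation to test.

Read the decline in viability as ordinary polymer toxicity. Once the RNA is bound, further additions largely increase free polycation, which damages membranes.

Repeat ratio 6 with independently prepared complexes on fresh cultures, alongside untreated cells and a matching polymer-only control. Confirm that viability and the fraction of GFP-positive cells meet your needs. Then write the buffer, concentrations, complexation time and RNA dose into the protocol so that later batches are made the same way. With expression already sufficient, you have no reason to accept the extra cell loss at 12 or 24.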